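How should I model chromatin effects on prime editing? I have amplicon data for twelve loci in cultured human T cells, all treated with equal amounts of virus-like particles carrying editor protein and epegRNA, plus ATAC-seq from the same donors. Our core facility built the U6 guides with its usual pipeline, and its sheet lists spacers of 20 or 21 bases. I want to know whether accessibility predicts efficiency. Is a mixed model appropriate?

It may be, but sort out those spacer lengths first. The 21-mers almost certainly have a G tacked on for U6. In particles, that can leave some sites editing three to five times less well, probably because the guide loads less effectively and nothing replaces it after delivery. Your model could mistake that loss for a chromatin effect, or miss a real one.

Align each transcribed spacer to the genome to identify the extended guides. Remake those with just the 20 bases next to the PAM, whatever the first letter. If you can, also try swapping that first letter for G, and ask the core to confirm that its backbone adds no further base.

Prepare these particles alongside the originals, apply matched doses in a replicated titration, and collect DNA roughly three days later. Use clean intended edits, excluding indels, over all aligned reads. Then fit your model to subsaturating measurements from a consistent 20-base design.

A length covariate alone won't reliably repair the existing data, because the cost depends on sequence. It has only been characterized at a handful of sites, so your paired comparisons will show which loci were affected.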